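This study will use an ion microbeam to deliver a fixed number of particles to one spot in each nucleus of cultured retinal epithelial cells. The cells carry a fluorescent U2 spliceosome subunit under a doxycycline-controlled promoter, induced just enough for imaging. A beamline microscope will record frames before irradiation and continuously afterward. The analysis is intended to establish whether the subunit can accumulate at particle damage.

Minimal induction means that splicing may occupy nearly all the tagged subunit. As at laser tracks, accumulation requires free protein as well as binding sites, so an absent spot alone will not be scored as inability to bind.

The primary comparisons will set minimally induced, vehicle-treated cells against three groups at equal particle dose: cells induced to roughly threefold brightness, cells given 50 μM DRB, and cells given 100 nM spliceostatin A. Drug additions will be staggered to keep pretreatment near one hour.

We will record initial brightness and compute R(t) = [spot(t)/spot(before)] / [nucleus(t)/nucleus(before)] after background subtraction. Unirradiated regions will define the noise around one, and the fluorescent tag alone will be the negative control. Exclusion will also be scored, since inhibition can strengthen it.

Recruitment appearing in all three groups will be provisionally attributed to greater availability. Evidence for this mechanism is narrow, so we will test for faster photobleaching recovery in unirradiated nuclei. Faster recovery with weaker recruitment would instead suggest transcription-dependent sites. Induced recruitment will not be presented as normal endogenous behavior.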